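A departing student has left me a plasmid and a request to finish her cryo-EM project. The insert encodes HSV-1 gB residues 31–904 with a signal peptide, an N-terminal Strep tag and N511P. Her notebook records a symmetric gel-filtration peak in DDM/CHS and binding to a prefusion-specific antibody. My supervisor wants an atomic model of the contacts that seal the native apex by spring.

The proline at 511 catches my eye, because that is where the central helix bends when gB opens into its primed state. Sealing the apex takes a straight helix, as does reaching postfusion. I should therefore expect this plasmid to yield primed trimers, with the very contacts I need pulled apart. Neither notebook result argues otherwise, since gel filtration will hardly distinguish the two states and the antibody may bind both.

My first job is to restore Asn511. Everything else can stay, including the natural restraints supplied by residues 90–105 and the membrane-proximal region. Made in human suspension cells and extracted with her detergents at pH 8, the revertant should be roughly 80% closed. Support for that figure is still slim, so I will classify the prefusion-like particles in three dimensions and tally them, refining only those with tightly packed, unkinked helices.

Should heterogeneity get in the way, S392C/A527C on the reverted background ought to close the whole population. It deforms the loop bearing 392, so I would still take native contacts from wild type.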